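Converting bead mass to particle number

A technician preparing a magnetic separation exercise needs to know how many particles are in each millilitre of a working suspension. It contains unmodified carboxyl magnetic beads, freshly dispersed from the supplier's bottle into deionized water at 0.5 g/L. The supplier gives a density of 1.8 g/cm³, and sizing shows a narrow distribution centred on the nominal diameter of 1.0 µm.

The usual conversion assumes that each particle is one bead. That assumption can fail for RNA-loaded oligo(dT) beads, which may agglomerate within minutes in water while remaining separate in high-salt buffer containing SDS. This suspension contains plain carboxyl beads without RNA, and these stay single in water, as the measured diameter indicates.

The technician therefore divides the mass concentration c by the mass of one sphere: N = 6c/(πρd³). With c = 0.0005 g/cm³, density ρ = 1.8 g/cm³ and diameter d = 0.0001 cm, the answer is about 5 × 10⁸ particles per millilitre.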